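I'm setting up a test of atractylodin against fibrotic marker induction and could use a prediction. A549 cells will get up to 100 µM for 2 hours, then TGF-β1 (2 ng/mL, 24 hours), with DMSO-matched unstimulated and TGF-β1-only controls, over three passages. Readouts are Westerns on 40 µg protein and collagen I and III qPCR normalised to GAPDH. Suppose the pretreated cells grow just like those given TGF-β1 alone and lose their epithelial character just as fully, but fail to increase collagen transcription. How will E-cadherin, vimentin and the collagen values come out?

The obvious expectation is that the epithelial–mesenchymal transition proceeds while collagen induction is blocked. Relative to unstimulated cells, TGF-β1 alone should lower E-cadherin and raise vimentin and both collagen transcripts.

Toxicity could undo that reading, since 100 µM is a substantial dose and dying cells might fail to induce collagen. However, injury severe enough to erase that response should also reduce cell numbers or blunt the rest of the transition. These cells grow normally and change phenotype just as fully, and DMSO is matched, so cell death is not a credible explanation.

The straightforward prediction therefore holds. In pretreated cells, the E-cadherin band will be about as weak, and the vimentin band about as strong, as with TGF-β1 alone. GAPDH-normalised collagen I and III will stay near the unstimulated value, roughly onefold, and clearly below the TGF-β1-only values. Atractylodin would be suppressing collagen induction while leaving the E-cadherin and vimentin switch intact.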